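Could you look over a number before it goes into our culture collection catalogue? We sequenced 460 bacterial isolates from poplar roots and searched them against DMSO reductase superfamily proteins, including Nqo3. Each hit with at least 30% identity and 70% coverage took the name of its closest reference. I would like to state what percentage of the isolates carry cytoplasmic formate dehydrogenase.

First check the metal ligand in every hit, however strong. The complex I subunit Nqo3/NuoG shares this enzyme's fold without its cofactor, and can make up a substantial share of your hits even with Nqo3 among the references.

Align all candidates with both families, preserving selenocysteine, and locate the metal-binding column from a known structure. Keep sequences with cysteine or selenocysteine there, exclude well-aligned ones lacking it, and leave unclear cases unresolved. Divide the isolates with a retained sequence by 460, reporting the percentage with and without unresolved candidates.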